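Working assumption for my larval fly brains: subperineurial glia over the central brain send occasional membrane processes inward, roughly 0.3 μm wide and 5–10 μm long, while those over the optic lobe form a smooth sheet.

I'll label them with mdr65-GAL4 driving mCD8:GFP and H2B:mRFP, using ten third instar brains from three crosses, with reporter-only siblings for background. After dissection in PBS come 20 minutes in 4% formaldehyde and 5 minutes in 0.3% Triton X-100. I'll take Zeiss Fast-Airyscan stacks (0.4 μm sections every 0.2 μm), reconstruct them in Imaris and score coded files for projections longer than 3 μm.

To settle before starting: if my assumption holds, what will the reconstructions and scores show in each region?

mCD8:GFP labels the membranes of the subperineurial glia, so it outlines both the sheet and anything extending from it, while H2B:mRFP marks their large, sparse nuclei. Formaldehyde fixation followed by brief Triton treatment should preserve that outline. Fast-Airyscan resolves roughly 0.15–0.2 μm laterally and roughly half a micrometre axially, so a 0.3 μm process will be visible, though somewhat broadened.

Could blur from the bright sheet pass for a thin inward projection? It would have to form a narrow, continuous strand more than 3 μm long. Blur extends only about a micrometre or less and thickens the sheet generally, in both regions. A 5–10 μm process running straight down would persist through about 25–50 slices, and an oblique one could be traced across the image. Optical spread therefore affects the measured width but will not create projections of scoring length.

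If the assumption holds, central brain reconstructions will show a continuous GFP sheet with occasional slender processes attached to its inner face, reaching about 5–10 μm inward. The red nuclei will stay within the surface layer. Optic lobe reconstructions will show a smooth sheet, and reporter-only siblings should show only faint background.

Once decoded, the scores should give low but repeated counts of projections over 3 μm in the central brain across the three crosses, with some fields containing none, and zero or nearly zero in the optic lobe.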